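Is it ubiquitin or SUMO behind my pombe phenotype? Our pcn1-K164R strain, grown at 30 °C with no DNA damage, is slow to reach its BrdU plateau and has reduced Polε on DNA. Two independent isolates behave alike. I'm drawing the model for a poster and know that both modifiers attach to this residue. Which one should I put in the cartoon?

Draw neither, because the substitution probably just makes PCNA work less well. Bulk replication is near normal without the ubiquitin ligase Rad18, and Polε binding holds up without Rad18 or the SUMO ligase Pli1. Experience differs between groups, so check by running rad18Δ, pli1Δ and rad18Δ K164R with your isolates and wild type. Invoke ubiquitin only where rad18Δ and K164R agree and the double adds nothing. Its real contribution is subtler: expect rad18Δ to have less loaded PCNA, more single-stranded gaps and late regions that trail at equal total replication.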